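Recording sodium currents should tell you whether a peptide that unhooks channels from their anchor works. In resting sensory neurons, you see nothing. Sensitize them, and the peptide cuts the current, probably because newly delivered channels depend on that anchor.

A pigment cell screen should find extracts that promote pigmentation. But cells grown alone receive no hormone from their usual neighbours, so extracts that boost the hormone's message get missed until you add a little back. Both assays are too quiet to show what matters.

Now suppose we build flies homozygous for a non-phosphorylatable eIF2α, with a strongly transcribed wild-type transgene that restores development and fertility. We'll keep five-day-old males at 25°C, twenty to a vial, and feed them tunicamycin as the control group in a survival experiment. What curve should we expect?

Notice that our confidence in these flies comes from another quiet assay. Plain food is our resting neuron, and tunicamycin our added signal. A supply sufficient for growing up may run short during stress, so I'd suspect earlier deaths than in normal flies, making any sensitive test group look less impaired.

That needs checking in flies. In mice, healthy transgene-rescued eIF2α S51A homozygotes can succumb to ordinarily sublethal tunicamycin, probably for want of wild-type protein. Nine times the message can mean only 1.4 times the protein. So treat our flies as possible partial loss-of-function mutants, and use heterozygous siblings carrying the transgene as controls. Compare protein, induced phosphorylation and complete survival curves before calling the rescue full.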